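## Nigericin swells GSDMD-deficient macrophages despite active apoptotic caspases

Mouse macrophages lacking gasdermin D (GSDMD) look swollen and necrotic two hours after NLRP3 activation with nigericin, despite robust cleavage of caspase-3 and caspase-8. With ATP, they cleave the same caspases but shrink and form apoptotic bodies. Wild-type cells undergo pyroptotic swelling with either trigger, so shape after nigericin wrongly suggests that both genotypes die by the same route.

One untested explanation is that nigericin's osmotic effects mask an apoptotic shape. Alternatively, caspase-3 could drive real lysis through gasdermin E.

## Use ATP when scoring shape

Prime with 100 ng/mL LPS for three hours, then use 5 mM ATP instead of 20 µM nigericin. ATP can cause shrinkage and blebbing independently of NLRP3, so include ATP wells with an NLRP3 inhibitor. Image from stimulation onward, because apoptotic cells eventually swell and lyse too. Do not use ATP results to infer how nigericin-treated cells die.

Caspase-3/7 reporter positivity cannot establish apoptosis, because pyroptotic cells also turn positive. Compare its timing with membrane permeabilization, adding the reporter and 0.1 µg/mL propidium iodide (PI) two hours before stimulation. In wild-type populations, both signals rise together. In GSDMD-deficient populations, the reporter leads by about an hour with ATP, but only slightly with nigericin. Treat timing as supporting evidence. The reporter may enter intact cells slowly, so a short lead does not exclude apoptosis.

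## Check both triggers in your cells

Results differ between labs, so compare both triggers before scoring shape in your system. Follow shape, reporter and PI for several hours in both genotypes, including LPS-only wells.

If reporter-positive GSDMD-deficient cells swell with nigericin but shrink with ATP, use ATP, provided the inhibitor prevents lasting fragmentation. This detects the problem without identifying its cause. If nigericin-treated cells shrink and turn reporter-positive well before PI enters, keep nigericin. If neither trigger activates the reporter, troubleshoot priming and detection. Otherwise, do not classify death by shape.

## When nigericin is still suitable

The trigger difference is established in LPS-primed, GSDMD-deficient mouse bone marrow-derived macrophages at these doses. Other doses, media, human cells and GSDMD inhibitors need the same check.

Nigericin remains suitable for inducing wild-type pyroptosis and for caspase blots in GSDMD-deficient cells. When shape is your readout in GSDMD-deficient macrophages, use ATP unless your own comparison argues against it.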